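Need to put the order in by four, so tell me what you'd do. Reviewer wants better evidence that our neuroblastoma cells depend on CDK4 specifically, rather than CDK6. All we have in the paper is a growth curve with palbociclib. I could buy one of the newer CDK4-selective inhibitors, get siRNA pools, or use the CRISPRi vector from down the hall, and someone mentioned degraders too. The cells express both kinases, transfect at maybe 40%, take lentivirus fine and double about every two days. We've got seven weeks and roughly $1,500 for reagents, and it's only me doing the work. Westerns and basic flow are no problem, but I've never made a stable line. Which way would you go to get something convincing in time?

I'd use the CRISPRi vector against CDK4 and CDK6 separately, and buy the CDK4-selective inhibitor atirmociclib as independent support. Your cells take lentivirus well, and you only need a selected pool, with no clones to pick. At 40% transfection, untransfected cells could mask an siRNA effect, while degraders bring their own selectivity questions.

Before four, check that the vector carries dCas9-KRAB as well as the guide, and get its cloning overhangs and selection marker. Order oligos for three guides per gene from the Dolcetto or Weissman libraries, plus two non-targeting controls. Add 5 mg of inhibitor, EdU reagents and any missing CDK4, CDK6 or phospho-RB antibodies. That should roughly fit your budget if you borrow packaging plasmids and cloning reagents.

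Spend weeks one and two cloning and making virus, ideally alongside someone from that lab. Meanwhile, run an antibiotic kill curve (about 0.25 to 4 µg/mL for puromycin) and compare atirmociclib with palbociclib from 10 nM to 3 µM, putting most weight on submicromolar effects. Higher doses of atirmociclib may also inhibit CDK6 and other CDKs, so use the lowest that reduces phospho-RB, and confirm by flow that cells collect in G1 rather than G2/M. Transduce and select in week three, leaving weeks four to six for three independent transductions and week seven spare.

Measure both kinases, phospho-RB and EdU about five to seven days after transduction, and follow growth for another week. Don't expand the pools first, because cells with poor knockdown will take over. You want two CDK4 guides that reduce phospho-RB and proliferation, while equally good CDK6 knockdown does little. Proving that CDK6 is really depleted is essential. If both have partial effects, the kinases probably share the job, and I'd adjust the claim.

If the vector needs a separate dCas9 line, or you have no guide clones by the end of week two, switch to lentiviral shRNA with two hairpins per gene. Should that also stall, try siRNA pools at 10 to 25 nM, since siRNA often enters cells better than plasmids do.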